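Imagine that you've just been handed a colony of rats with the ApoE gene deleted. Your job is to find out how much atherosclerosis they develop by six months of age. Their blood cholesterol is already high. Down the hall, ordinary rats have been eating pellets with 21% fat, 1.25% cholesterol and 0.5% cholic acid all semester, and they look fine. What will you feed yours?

Most of you would borrow those pellets, and two weeks later every one of your cages could be empty. The rats down the hall can clear that lipid load. Yours probably can't, and what seems to kill them is pulmonary edema. Don't expect the scales or a liver panel to warn you, and don't trust easing them onto it.

So start by considering plain chow. By six months it gives you mild lesions at the aortic root, which may be all you need.

If you want more, pick a gentler candidate, say a Paigen formula with 15% fat, and give it to just a few knockouts for at least four weeks. Watch their breathing and activity morning and evening. Draw lipids beforehand, near day five and every week, and pull the food if they keep shooting up. Euthanize any rat laboring for breath, and necropsy every casualty. If you find edema or fat emboli, that diet is out.

Does everybody see these deaths? No, experience is mixed, and the warning rests on males of one strain. That's why you test your own animals, and stay alert even when they pass.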